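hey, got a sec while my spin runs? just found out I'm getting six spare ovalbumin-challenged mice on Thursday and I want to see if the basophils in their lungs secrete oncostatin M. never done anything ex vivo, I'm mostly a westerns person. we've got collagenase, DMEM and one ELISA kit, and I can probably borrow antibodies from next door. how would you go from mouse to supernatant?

I'd stimulate unsorted lung cells with anti-FcεRIα (MAR-1, azide-free), which can release OSM without priming. Don't substitute anti-CD200R3 (Ba13), as it may do nothing in lung digests. Results vary between labs, so confirm MAR-1 beats its isotype on a few ELISA strips first. Check that your kit detects mouse OSM, and borrow DNase, FBS, red cell lysis buffer and the stimuli below.

1. Euthanise, perfuse through the right ventricle with 10 mL cold PBS, and mince the lungs.
2. Digest each in 3 mL DMEM with 1 mg/mL collagenase and 50 µg/mL DNase, shaking for 40 minutes at 37°C.
3. Push through a 70 µm strainer, spin (400 g, five minutes), lyse red cells and wash, keeping everything sterile.
4. Plate a million cells per round-bottom well in 200 µL DMEM with 10% FBS and antibiotics.
5. For each mouse, compare medium, isotype, MAR-1 (both 1 µg/mL), and PMA/ionomycin (50 and 500 ng/mL). Without MAR-1, try IL-3 (10 ng/mL) with and without anti-IgE (1 µg/mL).
6. Incubate for three hours at 37°C with CO2 (overnight raises background), spin, and freeze the supernatants at -80°C. Assay with minimal dilution.

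A MAR-1 response suggests basophils, though proof needs sorting or depletion, since neutrophils and macrophages also make OSM. If you can get CD49b beads, pool leftover cells and compare enriched and depleted fractions at 200,000 per well. Freeze the pellets too, since qPCR may catch induction that the ELISA misses.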